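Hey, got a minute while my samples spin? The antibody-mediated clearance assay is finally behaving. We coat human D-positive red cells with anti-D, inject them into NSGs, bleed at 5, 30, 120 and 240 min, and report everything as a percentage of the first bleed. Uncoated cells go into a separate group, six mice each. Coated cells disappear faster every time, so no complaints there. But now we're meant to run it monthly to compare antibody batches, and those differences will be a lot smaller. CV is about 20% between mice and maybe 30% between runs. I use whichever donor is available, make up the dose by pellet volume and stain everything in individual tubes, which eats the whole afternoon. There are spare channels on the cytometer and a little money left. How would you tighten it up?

Put the control inside each mouse. Label coated and uncoated cells with different dyes, mix them 1:1 and inject together. Their ratio cancels variation in dose, injection and bleed volume, and you drop the separate control group.

CFSE and CellTrace Far Red would work. Label before coating, and swap dyes once to check that neither affects clearance. Normalize to the ratio in the injected mix, since even uncoated human cells start leaving the circulation before 5 minutes, and coated ones may leave faster.

Then I'd tackle the variation between runs:

- Stick to one donor, because D antigen density varies with Rh genotype. Spend the money on glycerol-frozen aliquots of one leukoreduced donation, or failing that, use donors of the same Rh phenotype.
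- Include a reference anti-D batch every run and report relative potency. Pilot a concentration giving partial clearance, since maximal clearance hides differences.
- Count cells for dosing, since smaller doses tend to clear faster. Fix the antibody per cell, and check coating with anti-human IgG.
- Match mice for age, sex and weight, since their clearance capacity will still vary.

Prelabeled cells also give you your afternoon back: dilute a microliter or two of blood into buffer and acquire, in plates if you have a loader. Compare the area under each mouse's ratio curve, and run the reference against itself first to see how small a difference you can trust.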